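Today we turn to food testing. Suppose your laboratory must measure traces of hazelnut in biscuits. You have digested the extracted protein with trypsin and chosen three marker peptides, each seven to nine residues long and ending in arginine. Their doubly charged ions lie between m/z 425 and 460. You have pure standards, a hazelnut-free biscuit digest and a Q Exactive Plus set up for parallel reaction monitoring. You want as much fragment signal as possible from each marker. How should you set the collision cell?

Make your first injection at a direct collision energy, or CE, of 10. That is as low as this instrument goes, and markers like ours usually give their best signal at 10 or 12.

Why not start from the familiar normalized collision energy, NCE 27? For doubly charged ions, CE is approximately NCE × (m/z ÷ 500) × 0.9. At m/z 440 you get about 21, around twice what you are likely to need. Trim off a few units and you are still too high. The likely explanation is that a short peptide with a mobile proton falls apart very easily, so the surplus energy goes into wrecking your fragments.

From 10, move upward by 2 per injection until the signal has plainly fallen. Plot the areas of the ten or so strongest fragments, both one by one and as a sum. You may be expecting a hill, but you may see only its downhill side. Nothing has gone wrong. Write that the maximum lies at the instrument limit, since the real summit could be lower than you can set.

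If you want to explore NCE too, give it its own series, because the conversion is not dependable enough to substitute for measurement. Expect direct CE to do better in most cases.

Now spike your standards into the biscuit digest. The brightest fragments often overlap with signals from the matrix, so pick a clean one as your quantifier and choose CE again from its own curve. Leave enough qualifier signal to check ion ratios. Finally, run your chosen settings and NCE 27 in triplicate to see what you gained.

Remember that these starting values rest on few peptides and one instrument. An occasional short peptide wants more energy. Do not carry the numbers over to triply charged ions, lysine-terminated or modified peptides, or other instruments, and remember that identification may favor a different energy.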